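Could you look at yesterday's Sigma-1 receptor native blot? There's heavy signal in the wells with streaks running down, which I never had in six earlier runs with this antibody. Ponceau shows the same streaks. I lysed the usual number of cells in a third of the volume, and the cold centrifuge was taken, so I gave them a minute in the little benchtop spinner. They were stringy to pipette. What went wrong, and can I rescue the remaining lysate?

Going by your description, the lysate was too concentrated and poorly cleared. Stringiness means genomic DNA, which traps protein in the wells, and a minute in the little spinner would leave membrane debris behind. You also had a third of the usual detergent per cell, so solubilisation was probably incomplete. The matching Ponceau streaks clear the antibody.

The remainder is worth rescuing:

1. Dilute it threefold with cold lysis buffer containing your usual detergent and protease inhibitors.
2. Add Benzonase to about 50 to 100 U/mL and magnesium chloride to 2 mM above any EDTA. Leave it on ice for 30 to 60 minutes, mixing gently, until it pipettes freely. Avoid heat and sonication, which can disrupt complexes.
3. Spin at about 20,000 g for 30 minutes at 4 °C and take the supernatant, staying well clear of the pellet.
4. Remeasure the protein and run your usual load and half of it, beside an earlier good lysate if you have one.

If it is no longer stringy but still streaks, try 100,000 g for 30 minutes. If Ponceau looks clean but the receptor stays in the wells, it has probably aggregated, so keep that lysate for SDS-PAGE. Use a fresh preparation for quantitative oligomer comparisons, since the altered extraction may have shifted the distribution.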